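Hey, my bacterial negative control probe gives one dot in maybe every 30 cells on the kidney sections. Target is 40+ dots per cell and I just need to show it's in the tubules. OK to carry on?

Yes, carry on. One dot per 30 cells is comfortably within the usual RNAscope limit for the dapB negative control, which is under one dot per ten cells, and it's negligible against 40+ dots per cell.

For the figure:

1. Image the target and negative control with identical settings, in the same kidney region.
2. Take an overview showing tubules and glomeruli, plus a 40x close-up. Morphology is enough unless you want to name the tubule segment.
3. If you're using fluorescence, set exposure on the target so the dots stay distinct from tubular autofluorescence.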